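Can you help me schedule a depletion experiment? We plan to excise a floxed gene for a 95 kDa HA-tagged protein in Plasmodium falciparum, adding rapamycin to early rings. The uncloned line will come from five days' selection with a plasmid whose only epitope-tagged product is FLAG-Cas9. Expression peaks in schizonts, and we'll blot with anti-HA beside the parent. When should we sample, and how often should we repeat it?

Every time point will depend on recognising a protein by its size, which fails when something else gives the same reading. A six-subunit protein, for instance, can pass for a four-subunit one on a sizing column. In parasites edited with pDC2-type plasmids, persistent 3xHA-Cas9 can give bands near 168 and 95 kDa. The lower one, presumably a fragment, makes depletion look incomplete, and the parent can't reveal it.

For that to happen, your antibody must bind the Cas9. Yours carries FLAG, so anti-HA won't see it, whole or broken. Go ahead with the parent as your negative control. Collect paired DMSO and rapamycin samples at about 24, 36 and 44 hours after invasion, normalise to a loading control, and repeat with three independently treated cultures.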